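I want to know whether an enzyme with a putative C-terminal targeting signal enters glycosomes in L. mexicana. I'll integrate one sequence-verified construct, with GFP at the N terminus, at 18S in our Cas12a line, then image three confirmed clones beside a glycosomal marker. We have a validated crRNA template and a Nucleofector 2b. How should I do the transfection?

Masking the signal is the usual fear, but your tag sits at the opposite end. The other question is whether a low rate of entry could shape the result. That happens when the answer depends on sampling many different things, because whatever fails to enter goes unexamined.

For large libraries this is serious. Homemade Tb-BSF is about 20-fold less efficient than the Lonza Basic Parasite Nucleofector kit, so they call for Cas12a cutting plus kit cuvettes holding 10⁸ cells and 10 µg of each DNA in 120 µL.

You would get fewer transfectants in Tb-BSF too, but all receive the same construct, and their number cannot change where its product goes. Pulse 5–10 million cells in Tb-BSF with donor and crRNA template on X-001. Expect a few thousand transfectants, start selection after six hours, and pick your three clones.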